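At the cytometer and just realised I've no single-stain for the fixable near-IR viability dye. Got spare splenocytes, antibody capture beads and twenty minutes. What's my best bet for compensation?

Use the splenocytes, heat-killing half to get a bright positive population. Ordinary antibody capture beads won't bind the amine-reactive dye well enough.

1. Set a heat block or water bath to 65°C now. A beaker of hot water checked with a thermometer will also do.
2. Spin about two million cells at 400 g for three minutes and resuspend in 200 µl of plain PBS. Avoid FACS buffer, because its protein soaks up the dye.
3. Heat half for two to three minutes, chill on ice for one minute, then recombine with the live half. Set aside a little of this mixture unstained.
4. Add the same dye you used on your samples, typically at 1:1,000, and leave for seven minutes at room temperature in the dark. Run your other controls meanwhile.
5. Top up with FACS buffer, spin for three minutes and resuspend in 300 µl.
6. Acquire at your sample settings, aiming for 5,000 positive events. Widen the scatter gate, because dead cells shift to lower forward scatter.

Gate the bright peak as positive and use the matching dead cells in the unstained aliquot as the negative, so that autofluorescence is comparable. Make sure the software isn't using unstained beads as a universal negative. The positive should be on scale and at least as bright as the dead cells in your samples.

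If you can't get heat, just stain the splenocytes as they are, since a prep that has been sitting around often contains enough dead cells.

If you have no dye to hand or run out of time, acquire your samples anyway. Record the control later on the same instrument at the same voltages, fixed if your samples were, and compensate afterwards. Beads with an APC-Cy7 antibody can give you a rough display while acquiring, but the spectra differ, so replace that control before analysis.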